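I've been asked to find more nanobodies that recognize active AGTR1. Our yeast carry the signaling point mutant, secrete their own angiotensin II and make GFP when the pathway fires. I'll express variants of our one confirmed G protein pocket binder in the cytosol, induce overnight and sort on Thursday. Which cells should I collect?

My instinct says dim, but that could discard my binders. In this system, cytosolic active-state nanobodies raise agonist-driven output roughly two- to tenfold or more, leaving basal output unchanged, perhaps by escorting receptor to the surface. Yet one against the adenosine A2A receptor inhibits, so binding site won't tell me direction.

First I'll express our confirmed binder and an irrelevant nanobody separately, comparing density-corrected GFP at zero, intermediate and maximal agonist. If ours brightens, I'll collect bright cells, and if it dims, dim ones. If nothing changes, I'll verify expression and agonist response, then keep both tails separately.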